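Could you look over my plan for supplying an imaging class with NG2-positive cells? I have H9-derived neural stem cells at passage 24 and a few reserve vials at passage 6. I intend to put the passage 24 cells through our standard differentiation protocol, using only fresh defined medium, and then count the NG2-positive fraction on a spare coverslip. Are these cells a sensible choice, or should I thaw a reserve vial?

Your current cells suit the job. Passage is a problem when you want monocyte-conditioned medium to raise A2B5: in one human embryonic stem cell-derived line, that response occurs below passage 10 and is missing at passages 20–30. You are differentiating without conditioned medium and reading NG2, and under those conditions NG2 positivity rises with passage.

Follow your standard protocol, stain the spare coverslip alongside a secondary-only control, and count positive cells against total nuclei. Leave the reserve frozen and use passage 24.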